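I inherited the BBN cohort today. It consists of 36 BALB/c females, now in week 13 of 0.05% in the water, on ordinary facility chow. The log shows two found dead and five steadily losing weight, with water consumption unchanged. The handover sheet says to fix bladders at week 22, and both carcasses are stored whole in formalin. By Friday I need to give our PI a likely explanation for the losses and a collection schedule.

My first thought was general toxicity, since week 13 seems early for bladder cancer in females. But these are BALB/c females on chow, so my leading explanation has to be invasive carcinoma of the renal pelvis or ureter. Invasion can begin by two months. By weeks 17–20, I should expect upper tract cancer in close to 90% of those I can evaluate, and bladder cancer in at most about 20%.

So the handover sheet would have me discard the evidence. I'll submit kidneys, entire ureters and bladder from both carcasses and every later mouse, requesting pelvis and ureter sections on both sides even if they look healthy. Untreated mice will be my normal reference.

More deaths are likely. I'll have the vet assess the five today, check everyone for hunching and hematuria, and bring collection forward to week 17. The chow stays, because changing diet could change the site.

On Friday I'll call this provisional, as the supporting evidence is thin. Normal drinking fits, but I need invasive tumors on the slides, or I'll look elsewhere. Kidney failure remains only a possible mechanism.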